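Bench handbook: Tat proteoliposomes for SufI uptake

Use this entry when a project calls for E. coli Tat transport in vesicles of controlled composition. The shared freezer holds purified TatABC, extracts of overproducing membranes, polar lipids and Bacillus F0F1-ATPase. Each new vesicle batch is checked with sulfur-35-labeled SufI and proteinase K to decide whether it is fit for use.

Most people first combine TatABC, lipids and F0F1 from octyl glucoside. The detergent is suitable, but those vesicles need supplementing before they transport.

1. Obtain purified MPIase, because even extracts of active membranes deliver too little of this necessary glycolipid.
2. Make liposomes with MPIase and dioleoylglycerol at 25% of phospholipid each. The latter helps maintain the proton motive force.
3. Fuse one part with four parts proteoliposomes through three freeze-thaw-sonication rounds to reach about 5% each, then extrude.
4. Include protected full-length SufI when calculating uptake over input, because its signal peptide may stay attached.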